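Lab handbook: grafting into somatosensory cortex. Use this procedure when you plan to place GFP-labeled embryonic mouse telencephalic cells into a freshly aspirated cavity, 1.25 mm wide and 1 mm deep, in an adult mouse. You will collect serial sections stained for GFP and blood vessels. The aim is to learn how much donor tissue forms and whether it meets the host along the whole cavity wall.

1. **Mix 1 part Matrigel with 4 parts medium on ice, including VEGF and methylprednisolone in the carrier.** A firmer gel may seem safer, but 1:2 and 1:3 often leave gaps and give less consistent sizes. Grafts also come out larger at 1:4 than at 1:3 or 1:5.

2. **Resuspend E12.5 cells at about 500,000 per µL.** The ratio is supported for dense suspensions only. This density and the amounts and times below work, though they are not proven optima.

3. **Wait for bleeding to stop, then deliver 1.23 µL.** This is the cavity's volume, and flowing blood can displace cells.

4. **Add roughly 0.5 µL more as the level drops.** The surrounding tissue absorbs fluid.

5. **Leave 10–30 minutes before sealing.** Judge setting in the cavity with cells present, since that is where the gel must hold. Increase the Matrigel if a low-protein lot stays liquid despite enough time, warmth and bleeding control.

6. **In your first series, give several mice 1:4 and several your previous mix.** Results vary between laboratories. Keep lot, density, volume and handling equal so the comparison is fair.

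7. **At two weeks, score area, gaps and variability on coded slides.** This can identify the better mix, but cannot explain its advantage. If both leave gaps, review bleeding, top-off and delivery temperature.

8. **Compare vessel density with the opposite hemisphere.** A full cavity can still be poorly vascularized. Expect about half of normal density at four weeks with 1:4, and low density with 1:3 too. If vessels matter most, also try 1:5, although its advantage is unproven.

9. **Record the lot and fix the recipe.** Performance across lots is not established, so recheck when you change lots. Adopt 1:4 unless your previous mix matches or beats it.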